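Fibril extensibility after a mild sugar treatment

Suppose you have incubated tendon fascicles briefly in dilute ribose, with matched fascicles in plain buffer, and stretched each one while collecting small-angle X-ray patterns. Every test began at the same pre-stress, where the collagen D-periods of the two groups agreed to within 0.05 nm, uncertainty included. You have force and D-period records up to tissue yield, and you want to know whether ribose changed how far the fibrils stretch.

The usual approach is to compare fibril strain, (D − D₀)/D₀, where D₀ is each sample's period at pre-stress. Its flaw is that a fibril can score higher either by reaching a longer period or by starting from a shorter one. This matters after strong methylglyoxal treatment, which can lower D₀ by 1–2 nm, when a native fibril gains only a little over 2 nm before yield. Such groups must be compared by absolute D and by stiffness in MPa/nm.

Here, however, the starting periods agree to within 0.05 nm, which is about 2% of that native extension. The reference has not moved appreciably, so ordinary strain is adequate.

Locate tissue yield in every fascicle with a 0.2% strain offset, and confirm that the scattering peak is still single there. Calculate 100 × (D_yield − D₀)/D₀ for each fascicle. Compare the groups, including batch as a factor if there were several, and report the difference with its confidence interval. You can read that difference directly as a change in how far the fibrils stretch.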